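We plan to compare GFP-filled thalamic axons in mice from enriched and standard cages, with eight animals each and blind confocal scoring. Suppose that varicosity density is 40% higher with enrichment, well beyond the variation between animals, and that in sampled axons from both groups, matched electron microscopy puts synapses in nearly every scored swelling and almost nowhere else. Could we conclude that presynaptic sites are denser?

You would be inferring a structure from its profile, which ordinarily lets other things with that profile into the total. On axons, those are empty or mitochondria-only swellings, and synapses along the shaft can be missed as well. A treatment could then change the beading without changing the synapses. Findings on these errors are mixed across labs, which is why they need checking for each pathway and method.

For them to explain your result, though, swellings and synapses would have to part company in at least one group. Your supposed electron microscopy is that very check, on your own axons under both conditions, and it leaves both errors far too small to produce a 40% difference.

So yes. Calculate varicosities per length as usual, compare across animals, and conclude that presynaptic sites are denser on these axons after enrichment.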